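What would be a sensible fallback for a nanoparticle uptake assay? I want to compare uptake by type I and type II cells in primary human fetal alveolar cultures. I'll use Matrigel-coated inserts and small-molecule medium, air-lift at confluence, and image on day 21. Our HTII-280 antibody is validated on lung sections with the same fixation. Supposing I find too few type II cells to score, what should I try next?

Most people would suspect the antibody, but its validation under your fixation makes that a poor first lead.

I would examine the handover from growing the culture to maturing it, which you have tied to the first sign that it looks finished. A treatment can improve the cells already present while being less good at increasing their number. Applied before a late-arriving cell type has accumulated, it leaves that type scarce, and more of the treatment is unlikely to help.

Air is that treatment here. Its reputation for promoting surfactant makes longer exposure tempting, but your cultures close at about day 3 as a type I-like sheet, and the type II cells mostly come afterwards. They may need that sheet as a niche, though this is unproven. You could end up discarding a good lot as unable to supply them.

Try a later lift, preferably from your first run, because type II cells accumulate better submerged. Leave medium in both chambers until day 14, changing it every two to three days. Then give 7–14 days of air to mature junctions and surfactant production, and add your particles between days 21 and 28. Don't prolong submersion in the hope of more, since numbers decline by day 21. The size of the gain is something to measure yourself: keep some early-lifted inserts, fix them at the same age, and count HTII-280+ cells both per area and per total nuclei.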